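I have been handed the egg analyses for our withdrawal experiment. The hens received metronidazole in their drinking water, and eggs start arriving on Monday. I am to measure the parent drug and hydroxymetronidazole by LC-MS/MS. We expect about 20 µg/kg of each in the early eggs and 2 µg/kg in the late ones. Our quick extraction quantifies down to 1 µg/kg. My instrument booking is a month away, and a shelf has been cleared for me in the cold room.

Each number I get will arise in two stages: the hen deposits residues in the egg, and storage determines how much survives until extraction. A month at 4 °C can remove roughly 60% of the metronidazole and three quarters of the metabolite. At −20 °C, both should last the month. My deuterated standards go in at extraction, too late to register any loss, and freshly spiked controls would look fine regardless.

So Monday matters most. Here is my plan.

1. I will homogenise each egg on arrival and freeze single-use aliquots at −20 °C that day. I will borrow instrument time to assay a portion for a starting value. Freezing later would save only the remainder.

2. If any eggs must spend the month refrigerated, I will multiply the starting metronidazole by 0.40 and hydroxymetronidazole by 0.25. My late eggs would then hold about 0.8 and 0.5 µg/kg.

3. I will compare both predictions with our quantification limit, allowing for variation between eggs. Both are under 1 µg/kg, so I would need something more sensitive, such as solid-phase extraction with concentration.

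4. I will prepare calibrants in blank egg, from below the lowest prediction to above the highest starting level. For refrigerated eggs, 0.2 to 25 µg/kg would do, provided that range is validated.

5. I will assay replicate stored aliquots from the dosed hens against fresh standards while there is still time to change methods. The stored result divided by the initial result gives my own retained fraction. Spiked egg might behave differently.

6. I will report storage time and temperature with every value.

The multipliers rest on little evidence and may vary with concentration or homogenisation, so I will use them only for planning, never to adjust results. If my booking slips beyond a month, frozen stability will need checking too.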